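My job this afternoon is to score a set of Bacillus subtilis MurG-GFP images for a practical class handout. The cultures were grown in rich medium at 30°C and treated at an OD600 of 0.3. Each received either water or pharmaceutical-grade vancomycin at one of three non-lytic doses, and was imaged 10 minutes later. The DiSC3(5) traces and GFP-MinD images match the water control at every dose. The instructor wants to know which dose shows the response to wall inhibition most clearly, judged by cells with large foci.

A hasty count would get the mechanism wrong if any of these treatments might have depolarized the cells. Valinomycin clusters the fluid membrane domains that MurG follows, so it produces large foci just as lipid II binders do. With an unknown compound, I would need to see whether small foci persisted, vanished or gave way to cytosolic signal, and then confirm the mechanism separately.

Does that apply here? The only drug is pure vancomycin, whose target is known, and both potential readouts match the control at every dose. There is no depolarization to supply a competing explanation. I can read the large foci as the response to lipid II binding and do the count as requested.

I will hide the dose labels, exclude cells that have lost phase density, and use one size and brightness threshold throughout. For each culture, I will divide the number of cells with at least one large focus by the number scored. Then I will recommend the dose that differs most clearly from water and choose a representative field.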